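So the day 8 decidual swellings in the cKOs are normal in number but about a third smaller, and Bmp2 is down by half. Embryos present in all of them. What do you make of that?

My best bet is a decidualization defect: the embryos implant, but the stroma then proliferates or differentiates poorly. Lower Bmp2 fits, although it could simply reflect less decidua in the sample.

- To test for a stromal defect, induce artificial decidualization in ovariectomized, hormone-primed mice, with about 20 µl of oil in one horn, and weigh both horns four to five days later. A weak response rules out the embryo and ovary as necessary causes. Follow up with PR, Hand2 and Wnt4.
- Late implantation is next likeliest, since a half-day lag could look like this. Give blue dye on the morning of day 5 and flush any uteri without bands. Missing or faint bands would point you toward receptivity.
- Low progesterone is worth excluding, especially if your Cre is active in the ovary or pituitary. Measure it in serum and, if it is low, try 2 mg daily subcutaneously.

Start by sectioning the sites you have. Uniformly younger embryos with proportionate decidua favor delay, while correctly staged embryos in thin decidua favor a stromal defect. Add Ki67, alkaline phosphatase and Bmp2 in situ hybridization, and count each dam as one replicate.

Also check a cohort on days 10 to 12 and let a few litter, because small decidua can either catch up or end in resorption.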